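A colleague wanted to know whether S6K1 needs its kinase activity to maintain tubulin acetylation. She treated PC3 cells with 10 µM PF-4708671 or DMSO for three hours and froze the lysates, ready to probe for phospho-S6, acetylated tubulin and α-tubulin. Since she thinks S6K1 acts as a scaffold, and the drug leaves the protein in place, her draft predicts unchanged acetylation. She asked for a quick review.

These bands arise from cells in which the drug has both blocked S6K1 and raised its Thr389 phosphorylation. Stress that suppresses mTORC1 lowers both activity and phosphorylation. If dephosphorylated S6K1 supports acetylation, the drug depletes the useful form even though the protein remains. She should therefore predict less acetylated tubulin, and a fall would not refute her scaffold idea. The evidence comes from one cell line and the mechanism is unproven, so she should add phospho-Thr389 and total S6K1 blots, checking that Thr389 phosphorylation rises as phospho-S6 and acetylation fall.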